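**Choosing an implicit measure**

Someone labelling cell clones in a fly larva's eye would reasonably assume that a repressor keeps all other cells unlit. With one common driver, though, the larval optic nerve shines anyway, and resembles a clonal axon that has overshot. Nobody knows why. Whatever escapes suppression is liable to be scored as the thing under study.

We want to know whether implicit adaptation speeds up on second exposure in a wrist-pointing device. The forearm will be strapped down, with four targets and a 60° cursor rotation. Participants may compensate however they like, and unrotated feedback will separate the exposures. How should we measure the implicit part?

Free compensation includes deliberate aiming, and the tempting method is to repress it with occasional "reach straight" trials. The resemblance to the fly is one of logic only, but in arm reaching some aim probably does escape. Because aim is much larger early in relearning, wrist probes might likewise show acceleration where there is none. The nerve can be identified by its anatomy, whereas escaped aim carries no such marker, so avoid the switching altogether.

1. Have participants report their aim before every movement in both exposures, always trying to hit the target. Subtract it from wrist direction.
2. End each exposure with about ten no-feedback cycles aimed at the target, after equal pauses.
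3. Check any gain in a separate version with an ignored cursor clamped 15° off target. Faster recalibration should appear there too.
4. Wash out for at least as many cycles as learning took. That feedback can itself curb adaptation, so interpret weaker relearning against first-exposure controls with matched unrotated practice.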